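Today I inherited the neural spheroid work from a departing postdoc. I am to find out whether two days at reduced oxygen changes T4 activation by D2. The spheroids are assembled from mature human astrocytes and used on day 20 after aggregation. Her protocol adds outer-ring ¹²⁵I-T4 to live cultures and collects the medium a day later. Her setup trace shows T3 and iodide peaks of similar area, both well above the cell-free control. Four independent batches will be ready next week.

Can I trust the medium to carry the product? I would doubt it in cerebral organoids of this age, where most cells are precursors and active D2 can go undetected, possibly because the T3 stays inside. For those I would assay sonicates, with unlabeled T3 to compete for deiodinase-3. But these spheroids are made of mature astrocytes, which release T3, and her trace shows it arriving in the medium. I'll keep her protocol.

1. I'll purify the tracer on LH-20 on the day of use, so that free iodide doesn't inflate the background.
2. I'll split each batch between normal and reduced oxygen, with several wells per condition and matched ages, volumes and spheroid numbers.
3. For the final 24 hours, I'll add tracer at the same total T4 concentration throughout, counting any T4 already in the medium. Each incubator will also hold wells without cells as blanks.
4. I'll draw off the medium, mix it with two volumes of cold methanol, and spin it. Then I'll dilute the supernatant with 20 mM ammonium acetate and run it on the chromatograph with radiation detection.
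5. I'll rinse the spheroids and measure the protein from each well.
6. I'll work out the fraction of counts in T3 and subtract the matching blank. My rate will be twice that value, times total pmol T4, divided by mg protein and by 24 hours. The doubling covers conversions in which the label comes off as iodide.
7. I'll confirm that less than 20% of the T4 was used and that T3 and iodide remain roughly matched. Spare wells collected earlier will show whether accumulation is linear.
8. I'll average the wells to get one value per batch and condition, then compare the oxygen levels as four pairs.

I'll report the result as net T3 release by living spheroids.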